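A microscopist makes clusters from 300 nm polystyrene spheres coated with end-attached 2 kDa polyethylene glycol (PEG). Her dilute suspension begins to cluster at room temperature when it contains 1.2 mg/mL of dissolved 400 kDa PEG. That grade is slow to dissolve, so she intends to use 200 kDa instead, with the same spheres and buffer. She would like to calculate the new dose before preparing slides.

A clustering threshold arises because coils are excluded from the gap between neighboring spheres, leaving an osmotic pressure that pushes the spheres together. The contact attraction is about 2πRnδ² in units of kT, where R is the sphere radius, n is the chain number density and δ is the coil radius.

Onset requires a roughly fixed attraction. For mass concentration c and molecular weight M, n is proportional to c/M, and δ grows approximately as M^0.6. The onset concentration therefore varies as M^−0.2.

This reasoning fails badly for 2–8 kDa PEG on grafted spheres, which can require some 40–50 times the dose of 100 kDa PEG, perhaps because such small coils penetrate the coating. Her 200 kDa coils have radii of tens of nanometers, far larger than a coating a few nanometers thick, so ordinary scaling is a suitable guide.

Halving M gives 1.2 × 2^0.2, or about 1.4 mg/mL. She should test 0, 1, 1.4, 2 and 3 mg/mL near 20 °C, follow them microscopically for up to two weeks, and confirm that dilution disperses the clusters.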